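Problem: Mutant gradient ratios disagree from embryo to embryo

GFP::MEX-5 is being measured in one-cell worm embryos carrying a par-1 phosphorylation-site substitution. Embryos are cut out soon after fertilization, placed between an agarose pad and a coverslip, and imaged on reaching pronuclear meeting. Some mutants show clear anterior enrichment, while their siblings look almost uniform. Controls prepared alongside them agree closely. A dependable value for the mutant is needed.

Possible cause: Coverslip pressure during polarity establishment can make weak polarizers variable. Wild type usually withstands it, so consistent controls do not clear the mount.

Remedy: Let embryos polarize inside the mother. For every genotype, check transmitted light immediately after mounting and retain only zygotes whose maternal pronucleus was already migrating, or had just met its partner, when the coverslip landed. Merely seeing two pronuclei is insufficient. If all are too young, dissect again instead of waiting.

Check: Support comes from a single allele, so compare means and scatter at pronuclear meeting after early and late mounting.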